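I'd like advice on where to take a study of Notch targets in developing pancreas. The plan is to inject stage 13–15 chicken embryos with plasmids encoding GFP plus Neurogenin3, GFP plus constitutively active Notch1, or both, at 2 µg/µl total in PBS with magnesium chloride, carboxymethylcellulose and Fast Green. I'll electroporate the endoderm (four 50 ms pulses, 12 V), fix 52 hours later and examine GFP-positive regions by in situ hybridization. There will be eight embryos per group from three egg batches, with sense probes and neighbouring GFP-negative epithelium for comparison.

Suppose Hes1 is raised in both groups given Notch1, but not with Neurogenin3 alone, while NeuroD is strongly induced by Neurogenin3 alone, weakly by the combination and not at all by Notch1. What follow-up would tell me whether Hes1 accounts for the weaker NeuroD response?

There is no GFP-only group, so could electroporation itself induce these genes? Your pattern argues against it: every group receives pulses, DNA and GFP, yet Hes1 rises only with Notch1 and NeuroD only with Neurogenin3.

Go straight to testing necessity. Knock down Hes1 in embryos receiving Neurogenin3 plus active Notch1, alongside a non-targeting control, confirming knockdown and holding each plasmid's dose constant with empty vector. If NeuroD recovers towards the Neurogenin3-only level, and knockdown-resistant Hes1 suppresses it again, Hes1 mediates the inhibition. Partial or absent recovery would suggest other effectors, such as Hes5 or Hey proteins. In parallel, Neurogenin3 plus Hes1 will show whether Hes1 is sufficient.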